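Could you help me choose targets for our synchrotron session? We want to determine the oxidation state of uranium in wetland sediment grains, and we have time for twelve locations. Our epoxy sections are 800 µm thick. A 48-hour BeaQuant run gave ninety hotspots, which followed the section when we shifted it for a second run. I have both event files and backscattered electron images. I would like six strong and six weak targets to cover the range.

First establish which hotspots are radioactive, or your weak targets could be empty holes. At 800 µm, surface air pockets can generate faint signals in a gas detector. They move with the section, so your second run does not exclude them, and energy spectra will not settle the matter.

Split the entire 48-hour run into 24 two-hour bins and plot each hotspot's share of counts per bin. Include the strong ones. Uranium gives a level trace, pockets typically climb for about 4–10 hours before levelling, and dust or electronic discharges tend to die away.

To judge unevenness, compute χ² = Σ(n − m)²/m from the raw bin counts n and their mean m, using one fewer degree of freedom than bins. Combine bins until m exceeds five, and regard flat traces with few counts as undecided.

Next, overlay your electron images and drop rising spots that sit on voids. Choose your six strong and six weak targets from the convincingly steady spots, and map them for uranium before collecting spectra. Bring reserves, because a real source can be too faint for micro X-ray fluorescence to locate.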